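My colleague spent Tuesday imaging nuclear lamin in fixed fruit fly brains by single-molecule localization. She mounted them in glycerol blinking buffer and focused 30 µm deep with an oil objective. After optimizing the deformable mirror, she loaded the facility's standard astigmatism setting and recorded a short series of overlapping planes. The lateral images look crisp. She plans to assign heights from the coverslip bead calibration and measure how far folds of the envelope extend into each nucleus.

Crisp lateral images do not validate those heights. At 30 µm, even glycerol mounting leaves higher-order spherical aberration after correction. It rounds the spots, so the bead calibration can squash each plane and distort the folds. A new calibration would leave the weak axial sensitivity unchanged. She should reacquire with stronger astigmatism, chosen for that depth.

To find the amount, she should simulate spots with the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here d is depth, ns and ni are the sample and oil indices, and ρ is normalized pupil radius, with NAρ below ns. She should refocus, remove only the modes her mirror corrects, and add trial amplitudes. After fitting the spots with her own software, she should select the amplitude whose width difference against z matches the bead curve, repeating this for other depths.

That amplitude goes on top of the mirror correction. Once drift and focal shift are corrected, the envelope should coincide in overlapping planes. Disconnected slabs would suggest that encoding is still inadequate.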